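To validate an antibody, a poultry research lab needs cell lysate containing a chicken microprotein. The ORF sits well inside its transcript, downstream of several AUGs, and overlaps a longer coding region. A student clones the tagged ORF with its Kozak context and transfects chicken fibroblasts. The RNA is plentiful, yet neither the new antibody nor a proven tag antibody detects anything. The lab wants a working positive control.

Question 1. Why might removing all the upstream AUGs have failed to give good expression?

Answer. The surrounding native sequence was discarded with them. It can promote initiation more strongly than those AUGs repress it, so ribosomes on the trimmed message may travel straight past the intended start. This is only a possibility in chicken cells, because the evidence is sparse and comes from human cells.

Question 2. What should the student build and measure to find out?

Answer. She should compare protein and RNA from three plasmids with matching 3′ ends: the original, one with all the native upstream sequence, and one with that sequence but its AUGs mutated. The last is the most promising source of lysate, because it retains the leader while removing competition. A mutant lacking the microprotein's start codon checks the band's identity.

Question 3. Could she choose the best plasmid more quickly by translating each in a tube?

Answer. No, she should rank them in DNA-transfected fibroblasts. A leader that helps there can offer less with synthetic mRNA and become a handicap in an extract.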